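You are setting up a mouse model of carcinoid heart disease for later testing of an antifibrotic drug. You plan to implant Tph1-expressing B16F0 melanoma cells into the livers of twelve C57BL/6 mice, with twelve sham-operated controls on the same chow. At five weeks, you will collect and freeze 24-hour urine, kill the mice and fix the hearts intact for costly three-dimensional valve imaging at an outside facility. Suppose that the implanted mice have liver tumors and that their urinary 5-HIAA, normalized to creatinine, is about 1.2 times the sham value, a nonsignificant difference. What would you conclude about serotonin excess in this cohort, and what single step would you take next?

Having tumors tells us that the cells grew, but the valves will only care whether they kept secreting serotonin. Expression of Tph1 could have faded over five weeks, and its product, 5-hydroxytryptophan, still needs decarboxylating. A weak source is therefore plausible, and imaging twenty-four hearts could be an expensive way to discover it.

Could we have blurred a large rise through sampling? A full day's collection averages out bursts of secretion, and creatinine largely corrects for lost urine. Wasting would tend to lower creatinine and inflate the ratio, so it is unlikely to be hiding anything. With twelve mice per group we could miss a modest increase, but hardly a severalfold one across the cohort. Nor would hepatic oxidation conceal production, since that generates the very metabolite we measured.

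The harder issue is how closely 5-HIAA follows the exposure we care about. The sham value includes the gut's substantial serotonin turnover and any contribution from plant ingredients in the chow. Sharing a diet balances that background, but still leaves it compressing the fold change. Mice also dispose of appreciable serotonin by glucuronidation. That would leave the ratio intact if the fraction stayed constant, but could hide output if serotonin released within the liver were preferentially conjugated. We cannot assume either happened, though both limit what a negative means.

The mice are dead and we planned no blood collection, so plasma and platelet measurements are unavailable. Sectioning the hearts would sacrifice the intact valves without measuring serotonin. We do have frozen urine, where serotonin and its conjugates offer an inexpensive, though still indirect, second view of production.

We should treat serotonin excess as unproven: a large excess seems unlikely, but there is a real risk that 5-HIAA missed a meaningful one. Our next step is to measure total serotonin, including conjugates, by mass spectrometry in both groups' frozen urine, keeping the hearts intact and the imaging unbooked until then.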